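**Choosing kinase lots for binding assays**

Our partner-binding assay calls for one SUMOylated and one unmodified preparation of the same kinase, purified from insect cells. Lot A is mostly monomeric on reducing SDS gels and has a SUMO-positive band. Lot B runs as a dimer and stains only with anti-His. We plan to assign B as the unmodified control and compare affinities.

1. Withhold that assignment, because a dimer surviving SDS can display its tag yet hide SUMO from antibodies. How often this happens is unknown.
2. Give test aliquots prolonged heating in reducing 2× SDS loading buffer to free the subunits. Explore 5–60 minutes at 95°C, stopping once nearly all dimer reappears as monomer.
3. Blot for His and SUMO beside routinely prepared material. An emerging conjugate, 15–20 kDa above monomer, disqualifies B.
4. Trust a blank only with successful dissociation and a visible SUMO-positive control, since either failure mimics absence.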